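A little cold saline, flushed into a mouse's lungs and drawn out again, brings immune cells with it. Toxicologists count them to rank inhaled fibres. Yet long mineral fibres can give modest counts despite severe damage, possibly because the most congested regions give up few cells.

Molecular biologists collect DNA by sticking it to magnetic beads and removing the liquid. With too little alcohol in the mixture, short strands mostly fail to stick, and the collection ends up dominated by long ones.

The mechanisms differ, but in each case what comes out may be a poor guide to what stays behind.

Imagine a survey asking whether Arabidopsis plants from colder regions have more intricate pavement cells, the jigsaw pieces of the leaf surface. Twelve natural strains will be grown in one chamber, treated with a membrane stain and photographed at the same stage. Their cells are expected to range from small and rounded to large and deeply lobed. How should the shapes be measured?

Lifting cells out of a photograph is another kind of collecting, and if awkward specimens stay behind, the range narrows. Outlining software would do the job of the saline or the beads. Limited evidence suggests that one such program, PaCeQuant, tends to miss big, convoluted cells. Smooth strains would still stand out, but the most intricate could look ordinary, weakening a real link with climate.

Fortunately, the uncollected cells are still in the picture, so no extra plants are needed. Run the software and overlay its outlines to see what it skipped. Then, with strain names concealed, draw a line from corner to corner and trace every complete, sharp cell it touches. Take 60 to 100 cells from about ten plants per strain, in each of two or three replicates. If the skipped cells are more lobed, or the methods disagree about the strains, use the tracings to test the link with climate.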